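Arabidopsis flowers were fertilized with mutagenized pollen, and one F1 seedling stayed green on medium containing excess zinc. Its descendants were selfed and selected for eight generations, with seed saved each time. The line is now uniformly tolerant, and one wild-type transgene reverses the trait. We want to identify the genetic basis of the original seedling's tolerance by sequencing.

Keeping the final line's homozygous variants reveals only what became fixed. Suppose the seedling needed two heterozygous recessive mutations, a and b, where a/a suffices alone and b/b is lethal. After n selfings without other selection or linkage, b/+ has weight 1/2^n and +/+ has weight (1 − 1/2^n)/2. Carriers among survivors therefore equal 2/(2^n + 1), which approaches zero. Zinc selection stops protecting b once a fixes.

Therefore, sequence the earliest seed alongside the parent and retain heterozygous calls. Evidence is slight and comes from worms, so test rebuilt double heterozygotes against both singles.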